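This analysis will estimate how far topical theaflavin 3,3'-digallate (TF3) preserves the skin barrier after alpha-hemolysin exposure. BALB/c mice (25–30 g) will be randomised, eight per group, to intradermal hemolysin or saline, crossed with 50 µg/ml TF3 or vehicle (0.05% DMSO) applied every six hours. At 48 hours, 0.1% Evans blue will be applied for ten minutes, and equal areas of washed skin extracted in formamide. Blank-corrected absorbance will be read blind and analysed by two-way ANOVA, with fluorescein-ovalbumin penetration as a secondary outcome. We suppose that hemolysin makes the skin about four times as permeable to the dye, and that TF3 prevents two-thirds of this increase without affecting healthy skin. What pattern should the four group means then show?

Taking dye uptake in saline-injected, vehicle-treated skin as 1, hemolysin raises it to 4, an excess of 3. Preventing two-thirds of that excess removes 2 units and leaves a value of 2. This carries over to blank-corrected absorbance provided that readings stay within the linear range.

DMSO can enhance skin penetration, so the vehicle deserves consideration. However, appreciable barrier disruption generally requires concentrations of tens of percent, hundreds of times the 0.05% used here. About eight applications at this dilution should cause neither meaningful permeabilisation nor systemic harm. With the same vehicle in all four groups, it would also need to interact strongly with hemolysin or TF3 to distort the comparison, which is implausible at this dose.

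The expected relative means are therefore about 1 for saline with vehicle, 1 for saline with TF3, 4 for hemolysin with vehicle and 2 for hemolysin with TF3. TF3 halves uptake in damaged skin, which remains twice as permeable as healthy skin. In the two-way ANOVA, protection appears as a hemolysin-by-TF3 interaction, with a difference of differences of about −2 baseline units. Fluorescein-ovalbumin should follow the same ordering, though its larger size may give different ratios.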